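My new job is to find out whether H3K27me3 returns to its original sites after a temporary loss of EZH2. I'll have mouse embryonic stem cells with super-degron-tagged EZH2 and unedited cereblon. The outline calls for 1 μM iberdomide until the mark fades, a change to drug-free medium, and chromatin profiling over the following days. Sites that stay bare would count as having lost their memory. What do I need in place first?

I can't interpret a bare site unless the enzyme comes back and stays back. That makes the dose my first concern. In these cells, C-terminally tagged EGFP climbs 3 h after washout of 0.1 or 1 μM, only to drop at 6 h. A similar dip in EZH2 could delay remethylation and look like lost memory.

At 10 nM, EGFP disappears nearly as quickly and recovers durably to around 70%. I can't assume either pattern for EZH2.

So I'll give vehicle, 10 nM or 1 μM for 6 h, wash everything alike, and blot EZH2 and a reference at 0, 3, 6 and 24 h, quantifying each separately. Stopping at 3 h would hide a relapse. If erasing the mark takes longer treatment, I'll repeat the check with that exposure. I also need to allow for incomplete enzyme recovery when reading the profiles.

I'll hold the sequencing until then, and use 10 nM if it removes enough EZH2 and is the only dose with a lasting return.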